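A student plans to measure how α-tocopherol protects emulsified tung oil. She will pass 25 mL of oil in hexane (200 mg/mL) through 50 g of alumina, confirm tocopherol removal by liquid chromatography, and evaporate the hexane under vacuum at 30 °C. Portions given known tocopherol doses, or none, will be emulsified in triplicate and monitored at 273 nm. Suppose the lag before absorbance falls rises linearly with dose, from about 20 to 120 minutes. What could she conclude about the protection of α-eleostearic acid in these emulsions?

Let's follow the α-eleostearic acid from the bottle. It makes up most of the fatty acid in tung oil and is carried in triglycerides, and we load 5 g of that oil onto the alumina. Tocopherols, free acids and peroxides stay behind, along with some triglyceride. Could we lose the part we care about? The column would have to hold back nearly all the triene-bearing molecules, but almost every triglyceride here carries at least one. We lose yield, and what comes through is still rich in eleostearate.

Next we remove the hexane. Triglycerides do not evaporate at 30 °C, but the unprotected oil could begin to oxidise, or partly isomerise to the β form. Vacuum and mild warmth limit both, and the β isomer is still a conjugated triene. Any such change is also shared by all portions, so it could shift the baseline lag but could not produce a sixfold rise that tracks a dose added afterwards.

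Now we emulsify. Both oil and tocopherol are practically insoluble in water, so they stay in the droplets, at their surfaces or in surfactant micelles. At 273 nm we see the strong absorption of the conjugated triene, which disappears as oxidation breaks the conjugation. Could something else make the signal fall? Tocopherol absorbs only weakly there, and the diene products absorb mainly near 235 nm. Creaming or sticking to the walls could remove oil from the beam, but antioxidant amounts of tocopherol are very unlikely to delay either in proportion to dose. A lag that lengthens linearly is just what we expect when a radical scavenger is steadily used up.

So she can conclude that α-tocopherol protects the triglyceride-bound α-eleostearic acid in these emulsions, delaying its oxidation by up to about 100 minutes, with the added delay proportional to dose over the range tested.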